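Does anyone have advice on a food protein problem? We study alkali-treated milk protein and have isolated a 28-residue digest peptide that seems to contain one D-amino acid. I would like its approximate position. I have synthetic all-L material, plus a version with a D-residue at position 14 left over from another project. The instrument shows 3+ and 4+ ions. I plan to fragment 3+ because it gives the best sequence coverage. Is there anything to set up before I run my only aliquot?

Compare both charges on your two standards first. Good coverage can coexist with no stereochemical signal, especially at the lower charge, and evidence across sequences is thin. Take twenty HCD spectra each at 20% normalised energy, normalise to total matched fragment intensity, and subtract all-L from epimer. Choose the charge giving a significant gain in doubly charged y14 or y13, just C-terminal to your known site. Run the aliquot that way. Its strongest significant y(n)²⁺ gain implicates about three residues around 28 − n and 27 − n. Sites near either end may stay invisible.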